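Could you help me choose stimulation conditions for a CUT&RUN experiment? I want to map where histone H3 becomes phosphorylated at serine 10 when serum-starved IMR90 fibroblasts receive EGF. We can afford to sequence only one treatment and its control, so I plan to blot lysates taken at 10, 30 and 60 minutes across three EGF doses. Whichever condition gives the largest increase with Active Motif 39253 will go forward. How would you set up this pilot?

Probe the pilot with an H3K9me2S10ph antibody, such as Millipore 05-1354, as well as your own. In starved IMR90 cells, the detectable serine-10 response at 30 minutes falls on tails dimethylated at lysine 9. That modification blocks 39253, so you could discard a good condition and then map the wrong form.

First verify both antibodies on spotted unmodified, K9me2, S10ph and K9me2S10ph peptides. Include about 24 hours of starvation followed by 750 pM EGF for 30 minutes as your reference condition. Labs differ in what they detect, so test your cells by blotting the same replicate vehicle and EGF lysates with each antibody. Confirm matching cell cycle profiles, then normalize each mark to a loading control and its own vehicle mean.

Is this certain to find the best condition? You can rely on the paired blots to reveal a bulk dual-mark rise that 39253 misses. Your other times and doses are worth trying, but the dual mark isn't established as the dominant form there. Take forward the condition with the clearest reproducible rise, and target the form that rose.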